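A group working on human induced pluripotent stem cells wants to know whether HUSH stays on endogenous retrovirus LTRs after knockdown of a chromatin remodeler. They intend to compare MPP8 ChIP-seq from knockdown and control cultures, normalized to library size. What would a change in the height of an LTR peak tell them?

An antibody collects its target from every complex that holds it. An MPP8 peak therefore sums HUSH-bound and other MPP8, and a sum cannot reveal how one part changed. In WDR82-deficient mouse embryonic stem cells, MPP8 scaled to total reads rises at HUSH-bound IAPEz retrotransposons while the defining subunit TASOR falls, making loss look like gain. Whether human cells behave similarly isn't established. With MPP8 alone, leave HUSH at LTRs and TRIM28-bound sites undetermined. To answer the question, profile TASOR in knockdown and control cultures and read HUSH occupancy from it.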